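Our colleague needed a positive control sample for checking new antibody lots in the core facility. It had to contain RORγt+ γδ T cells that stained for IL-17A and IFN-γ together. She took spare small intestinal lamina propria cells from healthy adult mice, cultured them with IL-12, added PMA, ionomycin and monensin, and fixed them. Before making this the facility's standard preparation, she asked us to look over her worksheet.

The priming cytokine should change. Double producers are the very cells that IL-12 elicits poorly in this population, and skipping priming would leave hardly any IFN-γ. She should give fresh cells 40 ng/mL mouse IL-23 for 3 hours at 37°C with secretion unblocked, followed by another 3.5 hours with 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop (monensin) added. Because the preference for IL-23 rests on little data, she should split a preparation and compare it with 20 ng/mL IL-12 before finalizing the worksheet.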